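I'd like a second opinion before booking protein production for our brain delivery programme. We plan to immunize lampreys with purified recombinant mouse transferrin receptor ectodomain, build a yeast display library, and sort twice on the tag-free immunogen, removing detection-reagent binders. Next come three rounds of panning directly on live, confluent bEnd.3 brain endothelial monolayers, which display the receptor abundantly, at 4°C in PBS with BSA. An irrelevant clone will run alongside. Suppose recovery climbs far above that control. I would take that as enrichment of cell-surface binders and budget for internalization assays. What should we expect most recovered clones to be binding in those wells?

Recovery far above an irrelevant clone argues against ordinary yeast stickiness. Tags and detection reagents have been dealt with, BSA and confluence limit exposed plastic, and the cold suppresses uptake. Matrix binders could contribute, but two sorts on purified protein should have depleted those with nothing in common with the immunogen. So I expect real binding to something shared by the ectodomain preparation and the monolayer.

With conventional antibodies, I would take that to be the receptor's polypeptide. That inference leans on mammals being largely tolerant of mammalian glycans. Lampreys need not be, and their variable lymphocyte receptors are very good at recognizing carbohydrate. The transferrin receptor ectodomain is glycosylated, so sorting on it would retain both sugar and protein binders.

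Does anything here suggest that sugar binders would be the majority? They would have to be raised in useful numbers and recognize glycans common to the production host and bEnd.3. Some might, but nothing you describe points to a takeover, and ordinary clone validation would expose them.

What I do know is where the library comes from. Both immunization and sorting use one purified recombinant ectodomain, with a large protein surface and no tissue material. The monolayer will deposit matrix, but nothing upstream should have built up a population directed against it. Meanwhile, the very protein these clones were selected on is abundant on the cells.

I therefore expect most recovered clones to bind transferrin receptor at the cell surface, through epitopes that remain accessible in its native setting. Go ahead with direct panning, book production and budget for internalization assays. As you choose individual clones, confirm in the usual way that their binding falls after receptor knockdown.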